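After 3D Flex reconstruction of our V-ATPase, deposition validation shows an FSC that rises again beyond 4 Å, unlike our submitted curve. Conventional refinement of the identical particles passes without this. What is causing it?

My best bet is overfitted background noise from 3D Flex. Both halves share one deformation model, which may introduce correlated noise. If that lies mainly in the solvent, a tight mask hides it, whereas the validation server calculates FSC without your mask. The clean conventional refinement makes duplicate particles unlikely.

The curve alone can't prove the cause, so I'd check these in order:

1. Calculate FSC to Nyquist from both jobs' original half-maps, unmasked and with the same tight mask. A rise only in the unmasked Flex curve suggests overfitting, even beyond the training Nyquist limit. Retrain with a smaller, more heavily binned box or greater rigidity, and see whether it moves or disappears. Reconstructing with flexibility turned off is a useful control.

2. Confirm which files were uploaded. If the job's original half-maps give a clean unmasked FSC, the deposited copies may have been masked, cropped or resampled. Replace them with the untouched, unsharpened pair.

3. Look for a shared mesh boundary, which can also correlate. View slices through both half-maps with the contrast turned up. Ordinary half-maps have noise out to the corners, whereas flat solvent or an abrupt edge reveals effective masking. If so, rebuild the mesh from a more generous mask, including the micelle or nanodisc, and repeat training and reconstruction.

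Don't count the rising portion as signal or remove it by filtering the half-maps. If it persists, distrust Flex detail at 4 Å or finer, whatever the masked resolution says. Use that map only for mobile regions it improves at clearly coarser resolution. Low-pass filter to their local resolution or slightly coarser, and fit known or predicted structures with distance restraints, without interpreting side chains. Then refine the full model against the conventional map, keeping reference restraints. Local refinements of V1 and Vo may recover much of the same detail.

Deposit the conventional refinement as the primary map with its own half-maps and resolution, and include the Flex result as an additional map. Give your annotator and readers both FSC curves, and say which map supported each region.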